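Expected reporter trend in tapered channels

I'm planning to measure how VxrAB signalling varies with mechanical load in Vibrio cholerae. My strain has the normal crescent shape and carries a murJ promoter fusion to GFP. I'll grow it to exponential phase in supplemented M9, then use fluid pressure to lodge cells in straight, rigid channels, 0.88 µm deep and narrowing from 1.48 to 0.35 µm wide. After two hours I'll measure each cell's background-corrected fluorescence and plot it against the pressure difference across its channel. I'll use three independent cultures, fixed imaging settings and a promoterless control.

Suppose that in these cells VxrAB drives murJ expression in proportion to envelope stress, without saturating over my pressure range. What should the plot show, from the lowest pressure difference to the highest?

If I am one of these cells, I leave exponential culture, travel through tubing in the same medium and slide down a taper until I stick. A larger pressure difference drives me further in, squeezing me harder and deforming my envelope more. That load persists while I wait, so I keep signalling.

I am also a crescent being forced into a straight channel, so I wonder whether straightening stresses me even at low pressure. It probably does, by an amount that depends on my curvature and orientation. To reverse the trend, though, that stress would have to fall as pressure rises, and moving into a narrower space does not let me curl up again. To hide the trend, it would have to swamp the squeezing, which keeps increasing as I am pushed into a gap narrower than my body. I would expect it mainly to add baseline signal and scatter.

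Over the next two hours, could I run short of food or oxygen and stop making fluorescent protein? I obstruct the channel, but my rounded body seals its corners poorly, and small molecules diffuse across these distances in seconds or less. With fresh medium supplied, I should stay active and have time to make and mature GFP. I am still under load when imaged, and stable GFP retains the record of my response.

I therefore expect mean fluorescence to rise from the lowest pressure difference to the highest, without a plateau. It should start above the promoterless control and show considerable cell-to-cell scatter. The rise need not be strictly linear, because envelope stress need not be proportional to pressure.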